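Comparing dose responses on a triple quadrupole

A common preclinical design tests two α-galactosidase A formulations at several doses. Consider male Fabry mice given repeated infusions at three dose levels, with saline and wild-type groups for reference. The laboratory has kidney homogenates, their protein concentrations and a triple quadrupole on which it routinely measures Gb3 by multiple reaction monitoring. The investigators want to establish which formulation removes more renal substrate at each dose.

The important detail is that the tissue is mouse kidney. Roughly half its stored Gb3 can consist of species with one or two extra hydroxyl groups on the ceramide, and these scarcely respond to infused enzyme. Total Gb3 therefore levels off as the dose rises, and the curves crowd together on any instrument. If 50 of 100 units are fixed, formulations leaving 4 and 12 responsive units give totals of 54 and 62, concealing a threefold difference.

The remedy is to make non-hydroxylated Gb3 the primary endpoint.

1. Write transitions for species with zero, one and two extra hydroxyls, spanning about C16 to C26 and including unsaturated forms. Ordinary d18:1/16:0 Gb3, of neutral mass 1023.67, is non-hydroxylated. Add 15.9949 Da per extra hydroxyl.
2. Check the adducts. In a sodium-adduct assay, potassium adducts mimic hydroxylation within 0.021 Da. A quadrupole cannot resolve this gap, so check retention times as well.
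3. Settle the species list on pooled saline and treated extracts, assigning classes by structure before comparing groups.
4. Quantify each species against the internal standard, divide by protein, and form three class sums per animal.
5. At each dose, compare the logarithms of the non-hydroxylated sums. Back-transform the mean difference and its confidence limits to obtain the ratio of geometric means.
6. Tabulate 100 × treated/saline for each class and the total, since hydroxylated Gb3 still counts as storage.
7. Confirm that the hydroxylated classes stay near saline values, and report any decline. Regroup by chain length and unsaturation to see whether either explains the response better.
8. Where both formulations reach the wild-type baseline for the responsive class, rank them at a lower dose.

The supporting evidence is confined to short treatment of male mice, and the gain in discrimination is expected from arithmetic but remains undemonstrated. Persistence may reflect slow hydrolysis or inaccessible cells, so a plateau alone does not establish poor delivery.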